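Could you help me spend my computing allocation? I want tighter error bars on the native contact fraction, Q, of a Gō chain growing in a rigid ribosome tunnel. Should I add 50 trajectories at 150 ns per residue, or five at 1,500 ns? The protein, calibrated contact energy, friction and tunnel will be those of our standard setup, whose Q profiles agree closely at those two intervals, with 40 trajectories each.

Your cheaper option pushes chain into a confined space more quickly, and anything that enters a passage faster than it leaves will accumulate. In tunnel models, overly rapid growth can inflate Q, apparently by bunching residues together, even if the protein folds only after release.

That requires an interval too short for outward diffusion, though, and the test is whether tenfold slower growth changes the profile. Yours already passes, and you're changing nothing that would move the threshold. Five slow runs would just estimate the same curve less precisely.

Run the 50 at 150 ns, and report mean Q at each length, with errors from the independent trajectories.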